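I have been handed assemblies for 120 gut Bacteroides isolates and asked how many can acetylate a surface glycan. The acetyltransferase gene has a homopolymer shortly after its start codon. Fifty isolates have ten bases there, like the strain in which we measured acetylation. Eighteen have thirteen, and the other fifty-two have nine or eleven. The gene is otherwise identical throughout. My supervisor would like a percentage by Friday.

What do I actually know? Ten works, so I subtract ten from each length. The fifty with no difference are predicted ON. The fifty-two that differ by one have early frameshifts and are predicted OFF.

Thirteen keeps the frame, which tempts me to count it. But that enzyme has an additional amino acid, and even one more copy of a repeated residue can destroy activity. The evidence is limited to one transferase, so I cannot assume failure either. I will give frame and function their own columns and mark these eighteen as in frame but unresolved.

Friday's answer is therefore a range, from ON/total to (ON + unresolved)/total. That is 50/120 to 68/120, or about 42% to 57%.

To narrow it, I need acetylation measurements on several independent thirteen-base isolates, with ten-base and frameshifted controls. I will resequence those cultures and confirm that they make the glycan itself. Consistent acetylation makes thirteen ON, consistent absence makes it OFF, and mixed results send me to the other pathway genes.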